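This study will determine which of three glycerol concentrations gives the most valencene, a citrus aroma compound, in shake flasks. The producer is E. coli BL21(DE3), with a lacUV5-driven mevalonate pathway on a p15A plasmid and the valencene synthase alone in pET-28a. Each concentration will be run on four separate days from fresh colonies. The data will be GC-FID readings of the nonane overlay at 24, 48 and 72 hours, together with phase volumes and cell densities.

The analysis will be a standard comparison of media. Such a comparison can be premature when a mevalonate pathway feeds a synthase expressed from trc, since too little enzyme may be made to consume the farnesyl diphosphate. In that case, the promoter should be tested first. Here, pET-28a already puts the synthase under T7, the host supplies T7 RNA polymerase, and the upstream pathway is moderately expressed. The strain will therefore be used as built.

For each flask, titre will be calculated as overlay concentration multiplied by overlay volume and divided by aqueous culture volume, with allowance for evaporated nonane. The primary outcome will be the titre at 72 hours. Repeat injections will be averaged, so that each flask counts once.

We will fit an analysis of variance with glycerol concentration as the factor and day as a block, inspect the residuals, and report pairwise differences with Tukey-adjusted 95% confidence intervals. Earlier readings and cell densities will be plotted descriptively. We will adopt the most productive concentration, preferring less glycerol where differences are negligible.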